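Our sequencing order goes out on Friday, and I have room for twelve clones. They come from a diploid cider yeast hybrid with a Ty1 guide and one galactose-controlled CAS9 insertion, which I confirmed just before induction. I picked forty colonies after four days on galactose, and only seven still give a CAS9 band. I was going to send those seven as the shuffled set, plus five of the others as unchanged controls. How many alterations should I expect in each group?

Your proposed controls are probably shuffled too. Ty1 cutting triggers loss of heterozygosity and aneuploidy, both of which can eliminate your single insertion. A missing band therefore probably marks a cell that was cut, changed and then spared further cutting. Plan on roughly three alterations per survivor, leaving aneuploidy aside, and do not assume that a band means more.

1. Use the uninduced parent as your control.
2. Choose eleven survivors at random, whatever their bands, and cure their guide plasmids before extracting DNA.
3. Call changes against the parent, treating a matched terminal loss and gain as one candidate rearrangement. Verify candidates on chromosome gels or with long reads.
4. Report whichever event removed CAS9 apart from the others, as your plates selected it.
5. Report counts per clone without converting them to rates, since you cannot tell when cutting stopped.

Three is a tentative figure, which this order will test for your strain. Next time, use two to four hours of galactose followed by glucose. You should get similarly altered clones while keeping most cells alive.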